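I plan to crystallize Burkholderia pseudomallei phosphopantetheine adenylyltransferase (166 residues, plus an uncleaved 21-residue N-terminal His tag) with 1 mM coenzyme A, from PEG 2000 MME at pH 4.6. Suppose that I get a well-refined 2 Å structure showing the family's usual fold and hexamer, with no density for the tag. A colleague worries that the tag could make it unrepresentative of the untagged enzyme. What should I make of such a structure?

The missing tag density is the informative detail. It means the extra 21 residues have no single ordered position, which is usual for a flexible His tag and linker extending into solvent.

For the tag to make the structure misleading, it would have to distort the fold, disrupt a subunit interface or occupy the ligand pocket. The nucleotide-binding motif of this family does lie early in the sequence, but it follows the first strand of the core sheet, which anchors it away from a loose terminus. A tag lodged consistently in the pocket or between subunits should leave density at 2 Å. You would see none, and you would have the same fold and hexamer as the enzyme's relatives, which a tag is very unlikely to produce by accident.

I would take it as a sound structure of the enzyme and would not recrystallize an untagged version on this account. Describe the construct and crystallization conditions, leave the tag unmodelled, and go on to compare the active site and interfaces with homologues, modelling coenzyme A wherever the density supports it.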